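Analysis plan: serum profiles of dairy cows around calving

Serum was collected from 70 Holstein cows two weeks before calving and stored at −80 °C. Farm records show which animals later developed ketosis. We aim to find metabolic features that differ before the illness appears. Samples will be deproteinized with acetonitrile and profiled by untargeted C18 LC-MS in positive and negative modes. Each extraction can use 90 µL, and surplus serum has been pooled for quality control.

The key decision is to bring the serum to 1% (v/v) formic acid before it meets acetonitrile. Solvent alone removes protein well but can give weaker, more variable signals, possibly because protein-bound metabolites leave with the pellet. Lower acid concentrations fall short, and going up to 5% adds nothing. Acid in the finished extract or mobile phase does not recover the signal.

Extraction will proceed as follows.

1. Calculate the acid volume as sample volume divided by (stock percentage − 1). Thus, 90 µL of thawed serum needs 10 µL of 10% aqueous formic acid.
2. Add the acid, vortex for 30 seconds and hold on ice for a short time that is identical for every tube.
3. Add 400 µL of cold acetonitrile and vortex for 30 seconds.
4. Chill for 30 minutes, then centrifuge at 16,000 × g for 15 minutes at 4 °C.
5. Collect the supernatant. Process blanks and pooled controls identically.

Supporting evidence is limited and may not carry over to cattle, so a check will precede the study extractions.

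1. Extract at least five pool aliquots with acid and five without, and run both polarities.
2. Calculate each feature's coefficient of variation as 100 × standard deviation / mean.
3. Adopt the acid step if intensity rises, more features fall below 30% and 5% variation, and priority analytes are preserved.

We expect higher intensity in both modes, with tighter replicates mainly in positive mode. Total feature count may dip and will not guide the choice. Good internal standard recovery will not settle it either, since standards added with solvent have not equilibrated with the proteins.

One extraction method will serve all cows, because changing it can change which features distinguish the groups. Highly polar or acid-labile targets will need separate validation, as some amino acids can lose signal.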